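Staining liver for the enzyme that activates carbon tetrachloride is meant to show where the chemical will do damage. Yet certain mutant mice keep a band of stained cells and show no detectable injury after a dose, possibly because those cells activate too little to die.

Finding a component in its proper place tells us little about whether it does enough to produce the final effect.

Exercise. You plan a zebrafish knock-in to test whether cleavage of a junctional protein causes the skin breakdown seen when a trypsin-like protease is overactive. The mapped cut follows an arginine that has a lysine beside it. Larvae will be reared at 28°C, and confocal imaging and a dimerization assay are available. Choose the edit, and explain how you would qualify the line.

Solution. Junctional signal and dimers correspond to the stained liver cells, and intact skin to the final effect. Qualifying the line by imaging could overrate it. If the edit itself weakened the skin, larvae would stay sick, and cleavage might be wrongly dismissed.

The analogy cannot choose the edit. That guidance comes from one mouse adhesion protein, in which alanines at both basic positions give a null-like animal despite normal abundance, location and dimerization. The reason is unsettled, and in fish this is only a suspicion.

Start by converting the P1 arginine, just before the cut, to glutamine. Keep the lysine unless blots from larvae with the overactive protease show substantial cutting. Compare otherwise normal homozygotes with wild-type, substrate-null and protease-null fish for survival, skin histology and dye penetration. Likeness to the protease null suggests that normal cleavage is needed, whereas likeness to the substrate null disqualifies the line. With an acceptable allele, score rescue before any defects of its own emerge.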